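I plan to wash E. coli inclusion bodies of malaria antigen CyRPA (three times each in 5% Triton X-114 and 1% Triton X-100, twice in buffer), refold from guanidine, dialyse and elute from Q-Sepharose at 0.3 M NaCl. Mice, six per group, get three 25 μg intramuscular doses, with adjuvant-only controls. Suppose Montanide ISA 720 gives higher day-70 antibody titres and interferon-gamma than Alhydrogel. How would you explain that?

Let's put rough amounts on what reaches each mouse, starting with endotoxin. It could favour one formulation, since aluminium hydroxide binds it tightly, and adjuvant-only mice wouldn't reveal that. Q-Sepharose also binds endotoxin, so we shouldn't count on that step alone. But six detergent washes should strip most of it first. Even at a pessimistic 1,000 EU/mg, a 25 μg dose carries 25 EU, or roughly 2.5 ng, whereas deliberate adjuvant doses in mice are typically micrograms. That is unlikely to drive the difference, and an endotoxin assay on the shared batch would confirm the margin.

Could Triton carry through instead? It dialyses poorly as micelles, but two buffer washes, each diluting it roughly twentyfold or more, take 1% to about 0.0025% or less. Refolding dilutes it again, and nonionic detergent largely passes through the column. We are left with traces.

Next we ask whether the Alhydrogel saturates. A usual dose contains roughly 100 to 500 μg of aluminium and binds on the order of its own weight in protein, comfortably above our 25 μg. CyRPA binds an anion exchanger, so it should also adsorb to positively charged Alhydrogel near neutral pH. The elution salt is diluted on formulation. Concentrated phosphate could weaken binding, but none is specified, and we could check by spinning down the vaccine and assaying the supernatant.

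We would therefore explain the result as a real adjuvant difference. Montanide ISA 720 forms a water-in-oil depot that releases antigen slowly and sustains local inflammation and antigen-presenting cell recruitment, supporting stronger antibody and interferon-gamma responses. Alhydrogel tends towards Th2 responses with little interferon-gamma. Montanide is the more immunogenic formulation for this antigen and schedule, although we would need a parasite growth inhibition assay to say that its antibodies work better.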